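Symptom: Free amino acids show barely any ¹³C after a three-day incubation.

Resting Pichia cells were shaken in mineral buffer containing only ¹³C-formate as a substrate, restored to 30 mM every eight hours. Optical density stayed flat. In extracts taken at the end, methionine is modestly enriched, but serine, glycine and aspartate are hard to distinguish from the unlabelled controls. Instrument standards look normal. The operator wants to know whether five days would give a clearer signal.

Likely cause: The label may already have peaked. Free pools turn over, and cells living on formate alone probably starve, refilling those pools from old, unlabelled biomass. Refeeding does not prevent the loss, though methionine can be spared.

Remedy: Repeat with a harvest near 24 hours. At each top-up, calculate consumption as (concentration after the previous feed − current concentration) / (elapsed hours × cell density). If this falls steeply, harvest immediately.

Check: Support for this timing is limited, so keep a 72-hour sample too. Higher enrichment in the earlier extract confirms the loss.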